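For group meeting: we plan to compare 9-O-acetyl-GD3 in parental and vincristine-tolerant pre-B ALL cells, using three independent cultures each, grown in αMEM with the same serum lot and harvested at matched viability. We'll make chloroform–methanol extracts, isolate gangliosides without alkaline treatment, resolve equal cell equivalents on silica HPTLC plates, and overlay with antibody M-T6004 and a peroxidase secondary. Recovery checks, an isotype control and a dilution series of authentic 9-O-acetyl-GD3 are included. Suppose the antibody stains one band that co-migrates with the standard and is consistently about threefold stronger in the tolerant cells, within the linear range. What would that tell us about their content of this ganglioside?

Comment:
Our first question is whether the band is what we think it is. M-T6004 recognises an O-acetylated disialyl group that can also occur on longer gangliosides, so staining of whole cells would leave the carrier uncertain. Here, though, extraction leaves glycoproteins behind, and the plate separates the longer gangliosides from acetylated GD3. A single reactive band running with the authentic standard, assuming a blank isotype control, gives us both the right epitope and the right mobility.

Next we should consider the ester itself. Base removes it, and even mildly alkaline conditions encourage an acetyl group at position 7 to move to position 9, creating antigen during the workup. We have left out the alkaline step, however, and our recovery checks cover losses. Some slow migration could still happen, but with both sets handled alike, it could only manufacture a threefold difference if the tolerant cells held a much larger pool of the other isomer and much of it converted. Nothing here points that way.

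Could the cultures differ for a duller reason? Cells take up gangliosides from serum, and dying cells alter their GD3 metabolism, but we have matched both serum lot and viability. Peroxidase overlays can also distort ratios as they saturate, yet our signals fall within the linear range of the authentic compound, and the difference holds across three independent cultures each. Loading equal cell equivalents makes this a comparison per cell, which is what we mean by content. Because the extract pools every membrane, the number does not distinguish surface from internal stores, or faster acetylation from a larger supply of GD3, but our question depends on neither distinction.

We would therefore take the result at face value, with good confidence: under these culture conditions, the vincristine-tolerant cells contain about three times as much 9-O-acetyl-GD3 per cell as the parental cells. The experiment as designed supports that statement, and we can run it without adding anything.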